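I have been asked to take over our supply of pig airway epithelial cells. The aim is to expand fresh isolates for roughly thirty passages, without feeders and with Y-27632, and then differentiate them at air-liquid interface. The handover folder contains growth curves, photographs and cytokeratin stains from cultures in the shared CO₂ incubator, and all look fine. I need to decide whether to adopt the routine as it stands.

Signing off on this folder would mistake healthy growth for the ability to differentiate. After thirty passages in ambient oxygen, these cells still look normal, yet their monolayers almost always detach within about two weeks of air exposure. I could not repair that afterward with low oxygen or inhibitor.

So I need 2% O₂ and 5% CO₂, balanced with nitrogen, from isolation through the whole expansion. I will use collagen I and serum-containing cFAD medium with 10 µM Y-27632. Only differentiation will happen in ambient oxygen, and the inhibitor stays in because older monolayers usually open gaps without it.

My acceptance test must be differentiation at the passage we will actually use. For each donor, I will follow inserts with and without inhibitor for three weeks or more, tracking attachment and resistance, then stain for cilia and mucins. Early confluence will not count as a pass.

Support for this is thin, and I do not know when the defect sets in, so I will bank cells along the way.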